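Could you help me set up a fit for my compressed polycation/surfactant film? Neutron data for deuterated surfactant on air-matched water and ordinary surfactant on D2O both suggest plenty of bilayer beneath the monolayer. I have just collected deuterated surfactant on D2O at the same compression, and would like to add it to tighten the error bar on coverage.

Your new film may have a different coverage, possibly none detectable, however well the others agree. Isotopes can affect these structures, although how widely is unknown.

Simulate it first with just the monolayer and bound polymer, then add increasing amounts of bilayer and attached polymer. That attached polymer dominates the patches' visibility here.

Next, fit all three with common monolayer parameters and thicknesses, freeing both underlying fractions for each curve and permitting zero. Quote one coverage unless this clearly improves on full sharing. Check any difference with repeat films and ellipsometry.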